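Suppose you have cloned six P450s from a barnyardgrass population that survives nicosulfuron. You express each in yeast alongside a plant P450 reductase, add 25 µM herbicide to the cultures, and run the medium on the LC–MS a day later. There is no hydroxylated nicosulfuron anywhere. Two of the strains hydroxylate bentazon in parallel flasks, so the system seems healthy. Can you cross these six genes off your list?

You can't yet. Living yeast can show no nicosulfuron product even when its own microsomes hydroxylate the compound well. We suspect poor uptake, though that hasn't been measured directly. Your bentazon flasks vouch only for bentazon.

So for nicosulfuron, isolate microsomes first. Put 250 µg of their protein and 200 µM herbicide in 100 µL of 50 mM Tris-HCl, pH 7.5. Add NADPH to 1 mM and give it 20 minutes at 28 °C, or up to 120 for weak activity. Stop with an equal volume of acetonitrile:hydrochloric acid (99:1), spin, and inject promptly. You want an NADPH-dependent peak at m/z 427, above empty vector, with the right accurate mass and fragments. Run maize CYP81A9 alongside, because in any format your positive control must oxidize the very herbicide you're asking about.

Now, microsomes have blind spots too. Pinoxaden and clodinafop can give product only in living cells. When a substrate hasn't been validated in microsomes, follow a blank with 24 hours of whole-cell feeding beside empty-vector yeast, however well your protein is expressed.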